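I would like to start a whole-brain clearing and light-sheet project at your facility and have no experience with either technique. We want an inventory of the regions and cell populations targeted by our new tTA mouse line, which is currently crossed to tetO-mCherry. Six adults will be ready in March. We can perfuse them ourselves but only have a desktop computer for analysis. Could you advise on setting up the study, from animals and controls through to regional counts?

I'd use iDISCO+ with anti-RFP staining and a far-red secondary, then register the brains to the Allen atlas. Pilot two spare brains before March.

1. Include both sexes, plus two tetO-mCherry-only littermates to measure leak and a wild type for background. Keep them off doxycycline.
2. Cross now to a second tetO reporter at another locus, ideally nuclear, and compare about three brains. A reporter can miss the same tTA-expressing cell types in every animal. Check key negative regions by in situ hybridization for tTA. Until then, treat the mCherry inventory as possibly incomplete.
3. Perfuse with PBS, then 4% PFA. Postfix overnight at 4°C and store in PBS with 0.02% azide. Dissect carefully, since damage hampers registration.
4. Clear four of your six brains, allowing three to four weeks. First test the antibody on methanol-treated sections.
5. Section the other two for co-staining with NeuN and relevant subtype or glial markers, because location alone won't establish cell identity.
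6. Image at roughly 2 to 4 µm per pixel with 3 to 5 µm steps, adding 488 nm autofluorescence for registration. Keep settings constant.
7. Use BrainGlobe's brainreg and cellfinder, checking against manual counts in dense and sparse regions. Report counts and densities per animal.

Expect up to several hundred gigabytes per brain. A desktop with 64 GB RAM, an NVIDIA GPU and a large SSD should cope; otherwise, arrange workstation or cluster access. If the pilot stains unevenly, try hemispheres or serial sections aligned with ABBA.

Please send us the expected expression pattern and your computer's specifications so we can plan the pilot.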